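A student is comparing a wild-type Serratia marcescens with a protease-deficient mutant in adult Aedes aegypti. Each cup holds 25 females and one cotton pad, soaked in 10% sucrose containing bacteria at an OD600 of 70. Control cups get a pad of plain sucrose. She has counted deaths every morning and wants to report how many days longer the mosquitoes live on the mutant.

**What do her counts reflect?**
They reflect infection plus lack of clean water. Controls escape that shortage because plain sucrose doubles as water.

**Won't the shortage cancel between strains?**
Not necessarily. Limited evidence suggests water can add a few days with a wild type but nearly two weeks with an attenuated mutant, so withholding it understates attenuation.

**What should she do?**
She should repeat with a separate, continuously available sterile-water feeder for every treatment, keeping matched cups without one. For each treatment, she should subtract median survival without water from that with water, and report both conditions.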